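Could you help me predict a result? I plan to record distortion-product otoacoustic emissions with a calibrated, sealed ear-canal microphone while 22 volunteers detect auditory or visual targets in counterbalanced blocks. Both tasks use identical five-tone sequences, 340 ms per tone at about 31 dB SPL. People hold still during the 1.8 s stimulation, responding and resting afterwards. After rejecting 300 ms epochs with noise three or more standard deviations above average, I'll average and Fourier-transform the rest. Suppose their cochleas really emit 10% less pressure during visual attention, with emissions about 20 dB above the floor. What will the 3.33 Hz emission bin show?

A 10% pressure reduction should lower the emission bin by about 0.9 dB during visual attention. Could more fidgeting in one task fake or hide that? At 20 dB below the emission, noise contributes only about 1% of the bin's power, so even doubling it adds roughly 0.04 dB. Cancelling your effect would take about twenty times the noise power, which is implausible with still participants, delayed responses and noisy epochs rejected, and would be obvious in neighbouring bins. Individual differences will scatter, but 22 paired comparisons should average that down well. Expect the visual-task peak to be about 90% of the auditory-task amplitude, still roughly 19 dB above the floor.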